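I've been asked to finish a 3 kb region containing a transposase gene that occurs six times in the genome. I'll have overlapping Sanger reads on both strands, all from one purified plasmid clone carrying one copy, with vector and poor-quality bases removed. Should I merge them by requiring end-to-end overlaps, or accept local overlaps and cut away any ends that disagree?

A repeated gene and a strict overlap requirement make me pause. A rigid test throws out true matches if some have a legitimate reason to fail it. In a whole-genome Newbler assembly they do: reads from several loci collapse into one contig, whose tip may follow just one locus. Elsewhere that tip mismatches, so it has to be tolerated and then trimmed.

Could any of my sequences end in another locus? Each read comes from the same cloned insert, and the other five copies aren't in the tube. True neighbours should therefore agree throughout their overlap, apart from occasional base-calling errors. Cutting off a long, high-quality disagreement would only hide a misplaced read.

I'll require end-to-end overlaps, count the shared bases once, and take the consensus of both strands.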